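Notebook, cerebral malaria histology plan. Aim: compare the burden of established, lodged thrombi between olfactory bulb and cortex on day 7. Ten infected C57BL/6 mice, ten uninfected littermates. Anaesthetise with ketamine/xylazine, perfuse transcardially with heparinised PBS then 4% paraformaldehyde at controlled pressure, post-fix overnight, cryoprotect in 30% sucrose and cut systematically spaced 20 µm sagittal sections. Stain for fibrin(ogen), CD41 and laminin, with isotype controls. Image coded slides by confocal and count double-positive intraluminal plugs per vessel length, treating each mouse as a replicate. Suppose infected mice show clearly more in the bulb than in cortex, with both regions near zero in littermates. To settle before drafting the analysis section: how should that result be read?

The first question is whether preparation could create or remove the plugs. Perfusion washes out free blood and loosely attached material, but the target is established, lodged thrombi, which should largely remain. Heparin limits new clotting during the procedure without dissolving existing fibrin, and controlled pressure reduces the chance of dislodgement. Near-zero counts in littermates also argue against clots produced by routine handling.

A swollen bulb might perfuse poorly and retain blood, which healthy controls cannot fully test. This deserves thought because the antibody recognises fibrinogen as well as fibrin. However, a counted object must be a discrete plug that also contains CD41, so residual plasma or scattered platelets should not qualify. Fibrinogen leaking through a damaged barrier and platelets in microhaemorrhages are likewise unlikely to inflate the count, since laminin outlines the vessel and only intraluminal objects are scored. Isotype controls address nonspecific staining.

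Regional anatomy could mislead if the bulb simply offered more vessels to count, but expressing plugs per vessel length accounts for that. Systematic spacing limits both double counting and selection of striking lesions, while sagittal sections allow the regions to be compared within each mouse under the same processing conditions.

None of these risks is strong enough to overturn the straightforward reading, so the analysis can go ahead as planned. The result would support, with reasonable confidence, a greater infection-associated burden of lodged thrombi containing platelets and fibrin(ogen) in the olfactory bulb than in cortex on day 7. That conclusion concerns regional burden at the time sampled, as the aim intended, and does not depend on knowing where the thrombi first formed or whether they caused local injury.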